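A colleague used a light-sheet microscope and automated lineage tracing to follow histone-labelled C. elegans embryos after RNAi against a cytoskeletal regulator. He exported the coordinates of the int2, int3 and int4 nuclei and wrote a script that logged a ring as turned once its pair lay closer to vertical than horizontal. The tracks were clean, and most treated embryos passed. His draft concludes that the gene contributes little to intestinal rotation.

The conclusion does not yet follow. However precise the tracks are, they describe nuclei, and nuclei can reach dorsal and ventral positions while their cells stay on the left and right. In netrin pathway mutants, this makes a nearly universal defect seem slight. How much it hides in this knockdown is unknown, and scoring nuclei and membranes in the same embryos would tell him.

He should repeat the imaging with gut membranes in one colour and all membranes in another. The light sheet will serve if it resolves cell boundaries in cross-section. At about 395–440 minutes, he should mark the midlines at the ventral neurons and at the hypodermis separating the dorsal muscle quadrants. A ring passes only when both boundaries have left those lines in the same rotational direction, producing a dorsal cell and a ventral cell. Every embryo needs this assessment, including those his script accepts.

Time-lapse remains valuable, because knowing which cell began on the right exposes backward turns. Stage-matched wild type and an unc-40 control, whose int3 and int4 should almost always fail, will test the revised scoring.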